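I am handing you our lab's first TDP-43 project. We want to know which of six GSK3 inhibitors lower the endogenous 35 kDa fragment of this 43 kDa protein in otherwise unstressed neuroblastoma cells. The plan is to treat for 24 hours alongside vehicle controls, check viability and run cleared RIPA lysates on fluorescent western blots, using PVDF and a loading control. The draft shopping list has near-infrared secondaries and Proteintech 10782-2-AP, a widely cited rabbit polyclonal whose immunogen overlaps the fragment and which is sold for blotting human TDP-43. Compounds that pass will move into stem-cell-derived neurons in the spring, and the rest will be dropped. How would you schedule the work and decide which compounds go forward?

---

A compound will live or die by one faint band, so I need to work out what else could weaken that band or hold it steady.

The antibody's immunogen overlaps the fragment, so recognition is plausible. But a polyclonal can bind other proteins, and a reputation earned at 43 kDa does not identify a minor band at 35 kDa in unstressed cells. An unrelated protein there could make all six compounds look inactive, and nothing in the plan would tell me.

Some GSK3 inhibitors are coloured or fluorescent, but small molecules should separate from the fragment during electrophoresis, so I dismiss that. PVDF background is modest in the near infrared with the low-fluorescence grade. GAPDH would run almost on the fragment and actin on the parent, but the loading control is still unchosen, and tubulin in the other channel will do. Toxicity is already covered.

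RIPA is more troubling, because clearing the lysate is a fractionation. I know that TDP-43 fragments tend to become detergent-insoluble, and this one lacks an intact nuclear import signal. A compound that drove it into aggregates would move it into the discarded pellet and look like a success, while one that cleared insoluble fragment could be dropped. Neither viability nor the loading control would notice. Lysing whole cells directly in hot SDS avoids this and also limits cleavage after lysis, which could otherwise create the band.

I would therefore spend the first month on whole-cell SDS lysates from control and TDP-43 knockdown cells, loaded as a dilution series. The 35 kDa band must be measurable and fall with knockdown. If it does not, I change antibody before judging any compound. The next two months go to three independent experiments with all six inhibitors at several doses, leaving time to repeat borderline results before spring.

I am fairly confident in advancing compounds that reproducibly lower this verified, whole-cell band by a preset amount, say 30 percent, at doses that preserve viability and full-length TDP-43. I would drop only those whose intervals exclude that reduction.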